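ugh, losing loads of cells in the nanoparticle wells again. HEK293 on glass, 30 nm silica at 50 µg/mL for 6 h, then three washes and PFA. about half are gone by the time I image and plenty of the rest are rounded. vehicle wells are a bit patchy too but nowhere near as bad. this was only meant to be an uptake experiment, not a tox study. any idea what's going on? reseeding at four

My best bet is real silica toxicity, with the washes stripping off the injured cells. Small silica can damage membranes at 50 µg/mL, especially without serum, and your patchy vehicle wells suggest the HEK293s are only loosely attached to begin with.

Before four, coat the glass with 0.1 mg/mL poly-D-lysine for 30 to 60 minutes and rinse three times with sterile water. Seed for about 70% confluence at dosing, ideally two days later. If particles stick to the coating and raise your background, switch to fibronectin.

Try 5, 10 and 25 µg/mL for 2 to 4 hours in medium with 10% serum, which coats silica and makes it much gentler. Keep serum consistent, as it also lowers uptake. Wash just twice, down the wall, with warm PBS containing calcium and magnesium, never letting the glass dry.

Include a vehicle well and one at your current conditions, and photograph both before and after washing. Rounding beforehand points to toxicity, so lower the dose or time. Healthy cells that vanish afterwards point to handling, so add an equal volume of 8% PFA straight to the medium for 15 minutes and wash afterwards, accepting some extra surface particles.

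If even low doses cause rounding, test the stock's particle-free filtrate for something toxic left over from synthesis or storage.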